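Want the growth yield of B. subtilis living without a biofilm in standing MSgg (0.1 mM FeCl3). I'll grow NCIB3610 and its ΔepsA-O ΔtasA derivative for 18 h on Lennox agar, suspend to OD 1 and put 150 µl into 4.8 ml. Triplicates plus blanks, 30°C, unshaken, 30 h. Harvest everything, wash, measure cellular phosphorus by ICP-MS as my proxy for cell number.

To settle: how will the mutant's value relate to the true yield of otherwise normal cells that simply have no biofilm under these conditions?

The inoculum starts at about OD 0.03, so a final OD of roughly 0.5–1 requires only four or five doublings, which fit easily into 30 h. Standard MSgg supplies 5 mM phosphate, whereas roughly 0.2–0.5 g/l of dry cells at 2–3% phosphorus needs only 0.1–0.5 mM. Phosphate should therefore not run out and change the cells' phosphorus content. Oxygen will run short, since diffusion across several millimetres takes hours and respiration can exhaust it in minutes. Poorer access to oxygen and precipitated iron, however, is a real consequence of having no biofilm.

One concern is that the deletions slow growth independently of the matrix. Losing TasA can affect cell physiology, and losing EpsE removes a flagellar clutch. However, these genes are dispensable for planktonic growth, and skipping matrix synthesis saves resources. A rate change of a few percent would barely affect an endpoint governed mainly by oxygen and iron supply.

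Mineral phosphorus could also pellet with the cells. Ferric phosphate can contribute at most 0.1 mM, and calcium or manganese salts may add some. This could matter at low yield, but washing and subtracting identically processed blanks should remove most of it. An oxalate-EDTA wash would help if blanks approach the sample signal.

The mutant's blank-corrected value should thus approximate the true 30 h yield of otherwise normal cells without a biofilm. It will probably fall well below the parent's, mainly because the biofilm is missing.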